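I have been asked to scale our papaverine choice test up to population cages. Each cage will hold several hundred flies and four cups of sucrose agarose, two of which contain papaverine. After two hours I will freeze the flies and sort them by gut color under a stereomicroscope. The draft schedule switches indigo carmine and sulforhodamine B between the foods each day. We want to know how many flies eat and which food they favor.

I will strike out the daily switch and always dye the papaverine cups with sulforhodamine B, reserving indigo carmine for the plain cups. That blue grows less visible in papaverine food, and a bigger enclosure will not prevent it. On reversed days I could miss papaverine meals, reporting too much rejection and too few feeders even after averaging.

Separate cages with only red and blue sucrose will reveal any dye bias. Since the fading has not been quantified, I will also compare unused blue food with and without papaverine, from pouring until scoring.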